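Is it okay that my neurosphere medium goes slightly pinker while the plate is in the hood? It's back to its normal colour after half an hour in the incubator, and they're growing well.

Yes, that's normal. The medium is buffered with bicarbonate, which relies on the incubator's 5% CO2 to hold its pH. In the hood, CO2 escapes, the pH rises a little and the phenol red turns pinker. The colour returning in the incubator shows that the buffer is working, and since your spheres are growing well, you don't need to change anything.

As a general habit, keep each spell outside the incubator to around 10 to 15 minutes. Get your tubes and medium ready first, take out one plate at a time and leave the lid on whenever you aren't pipetting. Small volumes shift fastest, so you'll notice it more in a 96-well plate than in a flask. For longer jobs, such as picking spheres or imaging, 10 to 15 mM HEPES helps steady the pH, and your base medium may already contain it.

The stock bottle can turn pinker for the same reason as it empties. Keep it tightly capped and warm only what you need, which also spares the growth factors.

The colour would only deserve attention if it stayed pink or purple after a couple of hours in the incubator, in which case check the CO2 supply, or if it turned yellow quickly, which usually means a crowded culture or, with cloudiness, contamination.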